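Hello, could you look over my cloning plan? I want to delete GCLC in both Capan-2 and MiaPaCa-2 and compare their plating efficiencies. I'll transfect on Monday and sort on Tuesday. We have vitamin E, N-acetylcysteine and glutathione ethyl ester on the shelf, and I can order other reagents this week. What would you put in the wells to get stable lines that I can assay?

Most people would reach for the vitamin E, reasoning that glutathione loss disables GPX4 and causes ferroptosis. In both your lines, though, GCLC knockouts die with no significant rise in lipid hydroperoxides, partly through caspases, and neither vitamin E nor N-acetylcysteine rescues them. Don't assume the ester refills their glutathione either, though the evidence on that is thin.

Order reduced glutathione and β-mercaptoethanol. On Tuesday, sort into DMEM with 7.5% FBS containing 3 mM of the first, freshly dissolved, and 100 µM of the second. Together they largely prevent the death. Verify clones by immunoblot and sequencing.

Experience varies from lab to lab, so test each line for 72–96 hours with this pair, with nothing and with 10 µM vitamin E alone. Score propidium iodide uptake, including an xCT knockout to show the vitamin is working. You should see your GCLC clones protected only by the pair. Then measure plating efficiency in that medium, seeding 1,000–3,000 cells per 60 mm dish and staining with 5% Giemsa on days 10 and 17.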